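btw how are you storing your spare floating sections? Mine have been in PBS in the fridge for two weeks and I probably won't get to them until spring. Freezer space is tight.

For storage until spring, I'd move them into cryoprotectant at -20°C this week. Two weeks in cold PBS is usually fine, but over months you risk microbial growth and weaker staining. Check first that the liquid is clear and the sections are intact, and discard any wells that are cloudy or fuzzy.

It needn't take much room:

- Mix 30% ethylene glycol, 30% glycerol and 40% phosphate buffer (0.1 M, pH 7.4) by volume. For 100 mL, that's 30, 30 and 40 mL. It stays liquid at -20°C, so ice crystals don't form.
- Use 2 mL screw-cap tubes instead of plates, with one series per tube in about 1.5 mL. A single freezer box then holds 81 or 100 series.
- Transfer the sections with a fine brush, let them equilibrate for a few hours or overnight at 4°C, and then freeze them, ideally in a freezer without automatic defrost.
- When you're ready to stain, let them warm up and wash three or four times for 10 minutes in PBS, since leftover cryoprotectant can interfere with staining.

If you can't spare even one box, fresh PBS with 0.02 to 0.05% sodium azide at 4°C is a reasonable alternative, and many robust antigens, such as NeuN, GFAP and Iba1, hold up for months. Use tubes or well-sealed plates, keep them dark if there's a fluorescent reporter, and check monthly for evaporation. Azide is toxic and inhibits HRP, so label it clearly and wash it out thoroughly before any DAB or tyramide staining.

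With room for only some, give the freezer to irreplaceable sections and anything meant for phospho-epitopes or other delicate targets. Just keep all the groups you'll compare under the same conditions, so storage doesn't become a confound. Label the tubes with a solvent-resistant marker and cover the writing with clear tape, because a cryoprotectant drip can smear ordinary ink.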